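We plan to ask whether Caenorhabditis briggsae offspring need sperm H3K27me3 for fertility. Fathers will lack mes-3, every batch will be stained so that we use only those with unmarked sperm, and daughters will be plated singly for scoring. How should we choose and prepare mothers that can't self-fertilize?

Residual mark is the usual worry, but your staining covers that. I'd look at the unspecified background, because differences can vanish when a test omits whatever brings them out. Two calcium sensors can seem alike in plain buffer and differ sharply once magnesium is added. Your marked and unmarked sperm might likewise seem equivalent with robust mothers, giving a false negative.

In C. elegans, the sterility reportedly needs mes-3/+; fem-2(ts) mothers, so the means of feminization itself appears to matter. Nobody knows why, and for your species this is only a suspicion.

Because C. briggsae fem-2 mutants still self-fertilize, feminize with a mutation such as she-1, confirm that there are no self-progeny, and compare mes-3/+ and +/+ mothers, with and without impaired fem-2 if obtainable. Alongside, run the C. elegans cross as a positive control, with mothers feminized at 24 °C and offspring reared at 15 °C. Even heterozygotes are mostly sterile there, so should your daughters prove fertile, investigate maternal background and temperature ahead of rescue by their own mes-3.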